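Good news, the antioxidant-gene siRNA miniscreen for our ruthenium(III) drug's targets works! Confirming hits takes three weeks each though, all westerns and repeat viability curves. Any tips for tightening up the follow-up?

Batch the hits in one plate-based round, with two independent siRNAs each, an eight-point dose curve and qPCR at 48 hours. Normalise to each siRNA's untreated wells, and save westerns and rescue for the survivors. That should take about a week.

Build in a counterscreen, because Ru(III) drugs are thought to be activated by reduction. Antioxidant knockdowns could change activation or general stress tolerance without the gene being a target, and repeat curves would confirm those just as well. Run hydrogen peroxide and an unrelated cytotoxic alongside, plus a comparable Ru(II) complex if you have one.

For hits specific to your drug, check ruthenium uptake by ICP-MS, then test binding by thermal shift or inhibition of purified enzyme. Until then, call them sensitivity modifiers.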